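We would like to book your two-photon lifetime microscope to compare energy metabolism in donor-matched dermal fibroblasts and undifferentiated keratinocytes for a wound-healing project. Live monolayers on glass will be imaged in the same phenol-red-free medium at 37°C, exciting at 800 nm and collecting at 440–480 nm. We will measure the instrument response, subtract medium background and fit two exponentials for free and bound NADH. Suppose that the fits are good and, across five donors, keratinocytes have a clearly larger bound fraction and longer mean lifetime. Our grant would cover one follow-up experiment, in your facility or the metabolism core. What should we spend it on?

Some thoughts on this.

The tempting reading is that keratinocytes are more oxidative, which would point toward respirometry. First, though, I need to be sure that the photons come from NADH. Donor matching and a common medium remove obvious confounders, and the instrument response and medium background are handled. None of that identifies a fluorophore inside the cell.

At 800 nm, NADH is excited weakly compared with about 740 nm, so other emitters matter more. The 440 to 480 nm window rejects most flavin emission, and collagen second harmonic light falls outside it at 400 nm. Keratin, however, fluoresces in this window. Even undifferentiated keratinocytes are rich in keratins 5 and 14, whereas fibroblasts build their intermediate filaments from vimentin.

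Keratin fluorescence has a nanosecond-scale decay, which a two-exponential fit could absorb into the component labelled bound NADH. That would raise both the bound fraction and the mean lifetime, exactly as supposed. The fits could remain good, and the difference would repeat in every donor because it follows cell type. I consider this a serious risk, though I cannot say how much of the gap it explains.

Respirometry would give real metabolic information, but even agreement would leave the imaging ambiguous. Changing the NADH pool within minutes, while keratin stays put, would test it directly.

I would spend the grant on one more microscope experiment, imaging both cell types at 740 and 800 nm at baseline, after uncoupling with FCCP to oxidize NADH, and after rotenone with antimycin to reduce it. I would compare intensities and the decay of the signal that responds. A long-lived keratinocyte excess that resists both treatments and is relatively stronger at 800 nm would point to keratin. Only a difference that persists in the responsive signal should be reported as metabolic.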